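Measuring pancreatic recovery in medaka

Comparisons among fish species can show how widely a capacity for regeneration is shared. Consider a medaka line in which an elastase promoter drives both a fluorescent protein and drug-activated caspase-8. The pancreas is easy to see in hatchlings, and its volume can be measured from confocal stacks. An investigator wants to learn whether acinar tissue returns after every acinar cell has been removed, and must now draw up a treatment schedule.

Most people would dose as soon as the pancreas shines, then raise the concentration if cells persist. Yet an organ can look mature while still proliferating rapidly. In zebrafish, treatment during this phase leaves several percent of the acinar tissue, probably because immature cells activate the transgene after washout. Additional drug cannot kill them, and their expansion conceals the slower recovery attributed to progenitors.

Let the decline in proliferation set the date. Give untreated medaka 48-hour EdU pulses at a series of ages, identify when acinar labeling falls, and try ablation before and after that point. Examine fish every two days from washout to day 8, always after a 48-hour pulse, and divide their acinar volume by that of same-age controls.

Choose between schedules on days 2–4, since later volumes can converge. Look for virtually no reporter-positive nuclei, almost no acinar EdU labeling, and reduced elastase and trypsin transcripts. The zebrafish window of 7–9 days post fertilization is not a proven optimum, and these pilots must establish whether waiting also helps in medaka.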